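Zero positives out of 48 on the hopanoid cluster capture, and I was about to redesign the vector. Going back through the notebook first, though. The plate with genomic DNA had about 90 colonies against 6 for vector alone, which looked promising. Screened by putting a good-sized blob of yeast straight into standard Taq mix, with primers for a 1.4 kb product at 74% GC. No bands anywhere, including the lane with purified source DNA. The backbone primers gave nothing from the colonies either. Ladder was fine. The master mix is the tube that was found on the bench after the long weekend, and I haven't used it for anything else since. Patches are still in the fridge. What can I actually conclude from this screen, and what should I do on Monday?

You can conclude only that the PCR failed. Purified source DNA gave no band, so the 48 colonies remain untested, and 90 versus 6 is still encouraging. Leave the vector alone.

The abandoned mix is the first suspect because it could explain every blank lane. However, standard Taq struggles with 1.4 kb at 74% GC, and excess yeast inhibits PCR, so fix all three on Monday:

1. Discard the mix and repatch the colonies onto selective medium.
2. Test the cluster primers on source DNA using fresh Q5 with GC enhancer, or a similar GC-tolerant enzyme. Use 98 °C denaturation and an annealing gradient of about 60 to 72 °C. Run the backbone primers on purified vector alongside.
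3. Order primers for 300 to 500 bp products within the cluster and across both junctions.
4. Heat a little yeast in 100 µL of 200 mM lithium acetate with 1% SDS for five minutes at 70 °C. Add 300 µL ethanol, spin, wash with 70% ethanol, resuspend in 100 µL water, and use 1 µL of the cleared supernatant.
5. Once the controls work, rescreen in pools of six. Spike one extract with source DNA to reveal inhibition.

If the colonies are backbone-positive but cluster-negative, screen the remaining 40 or so before revisiting the digest and homology arms.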